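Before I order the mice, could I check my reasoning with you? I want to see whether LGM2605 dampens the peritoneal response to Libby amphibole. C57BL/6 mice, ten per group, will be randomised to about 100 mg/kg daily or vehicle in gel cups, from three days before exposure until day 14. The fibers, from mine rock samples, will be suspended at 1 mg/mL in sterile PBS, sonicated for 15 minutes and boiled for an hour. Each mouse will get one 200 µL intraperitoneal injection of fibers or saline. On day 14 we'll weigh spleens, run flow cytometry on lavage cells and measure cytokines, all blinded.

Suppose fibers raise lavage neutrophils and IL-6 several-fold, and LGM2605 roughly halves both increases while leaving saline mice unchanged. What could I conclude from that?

The obvious reading is that LGM2605 dampens the inflammation caused by these fibers. Randomisation and blinding protect the comparison, and the unchanged saline mice suggest that the drug isn't simply lowering baseline values.

What gives me pause is that the fibers come from mine rock, and boiling doesn't reliably destroy endotoxin. Endotoxin raises both neutrophils and IL-6, so could you be measuring protection against a bacterial contaminant? For that to be true, enough would have to arrive with the fibers to drive much of the response two weeks later.

Each mouse gets just 200 µg of mineral, once. Even if it carried a generous 0.01% endotoxin by weight, that would be 20 ng, a small dose for a mouse. After such a dose, IL-6 peaks within hours and the neutrophil influx subsides over a few days. Amphibole fibers, meanwhile, remain in the cavity and keep provoking macrophages, and they are well able to sustain inflammation by themselves. Endotoxin could complicate a six-hour or one-day readout, but it is a very unlikely explanation for a several-fold rise on day 14.

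So the obvious reading holds, and I would order the mice. Provided the fiber-by-treatment interaction supports the difference, you could conclude that about 100 mg/kg daily, begun before exposure, roughly halves the day-14 peritoneal neutrophil and IL-6 response to Libby amphibole. Because dosing starts first, describe it as a preventive effect on inflammation in this model.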